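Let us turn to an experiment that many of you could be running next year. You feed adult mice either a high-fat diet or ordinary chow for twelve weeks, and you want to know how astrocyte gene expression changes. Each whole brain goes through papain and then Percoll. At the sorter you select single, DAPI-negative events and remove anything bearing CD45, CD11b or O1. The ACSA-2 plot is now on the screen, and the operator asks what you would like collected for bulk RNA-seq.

Ask for the brightest population only. You will be tempted to take everything beyond the fluorescence-minus-one control, but that territory holds two populations. The high one is your astrocytes. The intermediate one includes debris and contaminants, and it adds both endothelial and neuronal RNA.

Now, someone always objects that adult neurons hardly survive dissociation. That is true, but does RNA need a living neuron to reach your tube? DAPI stains DNA, so a scrap of cytoplasm with no nucleus can pass as alive. And which of your exclusion antibodies was aimed at neurons or vessels? None of them was. You still need those antibodies, because oligodendrocytes stain faintly with ACSA-2 and myeloid cells can bind it through Fc receptors.

So draw two gates, high and intermediate, and put each on a plot of forward against side scatter. Their profiles differ, and that helps you decide where to cut. Before committing your diet cohort, take a spare brain and compare three tubes by qPCR: unsorted, high alone, and high with intermediate. If neuronal or endothelial markers linger in the high tube, cut higher. Check that the diet has not shifted the staining, and then hold both groups to the same criteria.

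When the reads arrive, look at log2 transcripts per million. You want abundant Aldh1l1, Slc1a2 and Aqp4. You want very little Snap25, Syt1 or Tubb3 from neurons, and very little Pecam1 or Tie1 from endothelium. Check Mog, Pdgfra and Pdgfrb as well.

What if you have already sorted broadly? For each mouse, divide the intermediate count by the total collected. If that number tracks diet or those contaminant genes, your exciting synaptic or vascular finding needs independent validation.

I should add that the evidence here is modest. It gives the direction of the bias, and your pilot must supply the size. It does not settle whether the neuronal RNA comes from fragments or whole cells, and a strict gate may cost you some faintly stained astrocytes.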